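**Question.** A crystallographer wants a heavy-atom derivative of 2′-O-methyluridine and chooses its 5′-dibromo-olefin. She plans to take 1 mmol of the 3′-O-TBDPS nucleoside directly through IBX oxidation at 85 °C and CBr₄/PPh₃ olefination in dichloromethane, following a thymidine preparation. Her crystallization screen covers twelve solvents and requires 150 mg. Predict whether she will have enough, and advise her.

**Model answer.** The plan creates an electrophile in a molecule with another exposed functional group, and its only precedent lacks one ring substituent. Substituents influence conformation, so groups that ignore each other in the precedent may react in the analogue, diverting the intermediate before it can be used.

In this case the 2′-methoxy group may hold the sugar so that the aldehyde reacts with the uracil, although this is only a hypothesis. She should expect a highly polar product and far too little olefin for her screen. Prolonged heating will not recover it.

The thymidine sequence becomes useful on this uridine once N3 is benzoylated. She should first put dimethoxytrityl on the 5′-hydroxyl, which would otherwise be esterified. She should then treat with benzoyl chloride (1.5 equivalents) and diisopropylethylamine (1.8 equivalents) in pyridine, and detritylate before oxidizing. The last two steps give about 50–55%, and the yield from the tritylated compound is about 35%. She should size the batch on that figure, allowing extra for tritylation and remembering that the benzoyl adds 104 g/mol.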